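A chromatin biologist would naturally assume that finding MPP8, a subunit of the HUSH silencing complex, means finding HUSH. Yet MPP8 has other partners, and can accumulate at sites that HUSH is vacating. Only a defining subunit reveals the loss.

Likewise, a zebrafish pacemaker reporter lights up the heart's surface cells. In one double mutant these gather on the atrium and imitate an enlarged pacemaker where none exists. The mechanisms differ, but both errors equate a shared tag with one identity.

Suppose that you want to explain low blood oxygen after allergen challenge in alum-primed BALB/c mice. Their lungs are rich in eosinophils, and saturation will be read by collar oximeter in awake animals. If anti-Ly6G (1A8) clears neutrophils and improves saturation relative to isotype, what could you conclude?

Match the parts first.

| Part | Chromatin | Heart | Lung |
|---|---|---|---|
| Tag | MPP8 | Reporter | Ly6G |
| Presumed bearer | HUSH | Pacemaker | Neutrophils |
| Other bearer | Other complexes | Surface cells | Eosinophils |

The table predicts that neutrophils could receive too much blame for poor oxygenation. Here the tag directs removal, so an independent identifier can reveal what was lost, but not which loss mattered.

Remember that 1A8 can cost a type 2-inflamed lung its eosinophils as well as its neutrophils, at least in part, probably through shared Ly6G. Before naming the responsible cell:

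- Count both populations in absolute terms, without using Ly6G.
- If eosinophils are preserved, a neutrophil contribution is supported.
- If they fall, run anti-CCR3 with its own isotype, confirming spared neutrophils and at least equal eosinophil loss.
- If only 1A8 helps, neutrophils are supported. If both help, test 1A8 in mice already lacking eosinophils.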